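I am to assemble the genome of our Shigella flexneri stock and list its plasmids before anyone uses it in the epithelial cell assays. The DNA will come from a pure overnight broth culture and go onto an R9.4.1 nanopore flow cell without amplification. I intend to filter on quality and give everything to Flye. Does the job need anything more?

I would need more if this DNA came from infected human cells. There, assembling all non-host reads passes human repeats off as plasmids and knots the chromosome together with the largest plasmid. The remedy is to follow host subtraction by keeping only reads with Dam 6-methyladenine, a bacterial mark that can be read without a reference.

But mine comes from pure broth. With no host DNA in the tube, I can treat the reads as bacterial, and selecting on methylation would just cost me data. I'll apply my usual quality filter and run Flye.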